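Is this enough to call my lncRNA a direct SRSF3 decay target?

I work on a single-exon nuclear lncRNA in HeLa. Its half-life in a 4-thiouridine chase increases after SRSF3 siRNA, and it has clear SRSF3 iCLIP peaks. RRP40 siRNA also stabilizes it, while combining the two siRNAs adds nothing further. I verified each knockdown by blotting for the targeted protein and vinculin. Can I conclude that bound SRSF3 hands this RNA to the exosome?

Not yet, because your western omits three proteins that could explain everything. In HeLa, SRSF3 knockdown also depletes RBM7, ZCCHC8 and MTR4, the subunits of the exosome adaptor NEXT. Your lncRNA could carry SRSF3 and still be stabilized simply because NEXT is scarce. Both explanations end at the exosome, so both predict your nonadditive double knockdown.

The first two steps below matter most.

1. Blot all four conditions for RBM7, ZCCHC8, MTR4, SRSF3, RRP40 and vinculin. Keep this panel if you later silence NEXT subunits, since losing MTR4 lowers the other two, and losing those can lower SRSF3.

2. Put a twofold dilution series of control lysate on each gel. With a weak antibody, a partly depleted protein can seem to vanish. The extent and mechanism of this co-depletion are unsettled, so rely on your own measurement.

3. For any subunit that drops, examine mRNA level and splicing. Normal mRNA does not overrule the blot, particularly for MTR4.

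4. Compare independent SRSF3 siRNAs, and include SRSF1 or SRSF7 knockdown, which should spare NEXT. This checks specificity but cannot establish directness.

5. Measure a promoter upstream transcript beside your lncRNA in nuclear RNA. Your RRP40 sample is the positive control. If both RNAs rise without SRSF3, suspect a general defect.

6. Re-express whatever was lost and blot the entire complex again. Extra MTR4 can leave RBM7 and ZCCHC8 low, so a failed rescue excludes only MTR4 loss as the sole cause.

7. Mutate the sites under your iCLIP peaks and repeat the chase without siRNA. Collect cytoplasm as well as nuclei, because SRSF3 also promotes export.

If NEXT and the control transcript are unchanged, this concern largely goes away. Otherwise, write that SRSF3 promotes the lncRNA's turnover, through recruitment, maintenance of NEXT, or both.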